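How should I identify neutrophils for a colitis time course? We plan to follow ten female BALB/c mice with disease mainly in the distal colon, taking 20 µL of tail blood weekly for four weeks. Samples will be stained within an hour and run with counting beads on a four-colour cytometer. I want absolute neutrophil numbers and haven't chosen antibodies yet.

Best answer: People usually worry about neutrophils deteriorating before staining, but within an hour you are fine.

The other question is whether a standard marker will mean what you expect, since it can mislead wherever unexamined cell types share it. A supposedly neuronal promoter, for example, can also light up sensory hair cells in the newborn gerbil cochlea, possibly owing to high local dose.

Your obvious candidate, Ly6G, has this weakness in the distal colon. The epithelium there expresses it, so tissue counts can include colonocytes. But that requires epithelium in the sample, and you are drawing blood, where Ly6G remains a sound neutrophil marker regardless of which bowel segment is diseased.

Use the ordinary panel of CD45, CD11b and Ly6G with a viability dye. Lyse the red cells, gate live single cells positive for all three markers, and convert to cells per microlitre with your beads.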